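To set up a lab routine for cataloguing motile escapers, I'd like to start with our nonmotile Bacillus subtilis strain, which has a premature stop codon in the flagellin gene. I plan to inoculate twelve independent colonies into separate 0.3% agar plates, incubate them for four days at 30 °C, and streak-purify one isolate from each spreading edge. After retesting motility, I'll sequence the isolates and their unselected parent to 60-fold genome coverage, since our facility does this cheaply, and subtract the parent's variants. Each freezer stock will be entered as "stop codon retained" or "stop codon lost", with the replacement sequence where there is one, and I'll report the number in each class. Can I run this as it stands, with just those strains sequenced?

The intended result is a count of motile isolates that retain or have lost the stop codon, which requires escapers to arise, be independent and be genotyped correctly.

Substitutions occur at a few times 10⁻¹⁰ per base per generation, so changes removing a given stop should arise roughly once per billion divisions, with suppressors adding other routes. Growth on each plate could plausibly reach a billion cells or more, and a swimmer can form a visible flare within a day. Escapers are therefore a reasonable expectation over four days, although some plates may yield none. That would reduce the total without misclassifying any stock.

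Separate founding colonies and one isolate per plate prevent siblings from being counted twice, even when the same substitution recurs. Spreading by growth or sliding could mimic escape, but purification and the motility retest address this.

At 60-fold coverage, dozens of reads should span the codon, enough to distinguish the original stop from a sense codon or a small in-frame deletion. The parent confirms the starting allele. An exact reversion may match the reference genome and so be absent from a list of new variants, but recording each isolate's sequence at that codon, as planned, resolves it.

An isolate could also swim with the stop intact, for example through a suppressor tRNA, and could carry incidental mutations. Identifying the responsible change would take more evidence, but "stop codon retained" makes no claim about cause. Likewise, faster swimmers may dominate the edges, which would distort estimates of mutation rates but leaves a count of recovered isolates accurate. Sequencing additional unselected strains would change neither label nor count.

The routine can be run as it stands, with only the isolates and their parent sequenced.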